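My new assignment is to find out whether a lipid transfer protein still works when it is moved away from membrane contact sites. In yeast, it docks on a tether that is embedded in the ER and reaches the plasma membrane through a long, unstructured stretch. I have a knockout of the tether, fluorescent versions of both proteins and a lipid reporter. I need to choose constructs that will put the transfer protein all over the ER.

The usual move is to cut off the plasma membrane anchor and expect the tether to spread through the ER, but the remainder may no longer be a usable protein. Ist2 without residues 878–946 can mislocalize and apparently aggregate, even at native-promoter expression. Adding another plasma membrane anchor rescues it, so its linker seems to need both ends attached. I could mistake a broken tether for a requirement for contact sites, and I can't count on dimmer clones to help.

Instead, I'll fuse just the partner-binding region to a reliable ER resident, with a spacer separating it from the membrane. For Ist2 and Osh6, that means residues 704–761 and roughly 23–40 spacer residues. Such grafts are untested, so I'll build several.

I'll image them in the knockout beside the full-length tether and an ER marker, looking for a nuclear ring. Then I'll test recruitment against a binding-site mutant, and finally measure transport.

Findings differ between labs, and my tether might tolerate a free linker. Imaging the plain truncation alongside will tell me.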